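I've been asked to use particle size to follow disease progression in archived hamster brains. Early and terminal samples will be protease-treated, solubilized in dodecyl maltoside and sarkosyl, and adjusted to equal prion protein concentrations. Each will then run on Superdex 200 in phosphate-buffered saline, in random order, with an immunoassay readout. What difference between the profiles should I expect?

The greater abundance of prion protein in terminal brain needn't trouble me, because the loads are equalized.

What does give me pause is that every sample brings the same dispersant into a column that otherwise has none. If particles cling to the bed until that dispersant comes by, its speed sets their arrival time, and real differences vanish.

Both stages might therefore peak with the micelles, and I would wrongly conclude that size never changes. In fact, small oligomers can predominate early, while late protease-resistant particles are mostly hundreds of kilodaltons to megadaltons.

Even those large prions can elute near BSA, apparently freed from the matrix by micelles, which can also dominate scattering. Other labs' results are mixed, so I'll check instead of assuming identical profiles. For each stage, I'll sediment the load and peak on velocity gradients beside monomer and standards, with sample density matched to the top and detergent in one gradient. I'll label column fractions by volume only, and base the comparison between stages on sedimentation.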